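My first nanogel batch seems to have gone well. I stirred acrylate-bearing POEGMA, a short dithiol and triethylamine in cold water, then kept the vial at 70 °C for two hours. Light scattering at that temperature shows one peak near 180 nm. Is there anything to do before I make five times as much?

Cool a sample below its cloud point first. Unlinked aggregates can give that same hot peak, then dissolve, probably because chains collapsing in water exclude the reagents.

For the larger batch, combine polymer (0.5 mg/mL), dithiol (one thiol per acrylate) and catalytic triethylamine in tetrahydrofuran, so that they precipitate together. Immediately drip this into three volumes of rapidly stirred deionized water at 70 °C, vented in a fume hood, and heat for two hours. Accept the product only if it swells on cooling and keeps scattering well above background.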